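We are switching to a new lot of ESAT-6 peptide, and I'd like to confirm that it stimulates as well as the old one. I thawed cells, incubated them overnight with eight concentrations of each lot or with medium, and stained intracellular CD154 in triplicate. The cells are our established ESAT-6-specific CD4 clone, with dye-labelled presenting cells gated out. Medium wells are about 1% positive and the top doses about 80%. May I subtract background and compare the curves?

These curves arise as more cells of one known specificity switch on CD154 with increasing peptide. CD154 alone can mislead, in some labs, when rare responses in mixed blood cells are used to decide who is sensitised. You have an established clone whose signal dwarfs its background, so go ahead.

Subtract the mean medium percentage, fit a four-parameter logistic curve against log concentration for each lot, and compare plateaus and half-maximal concentrations with confidence intervals. Check that the triplicates agree, then apply your usual lot acceptance limits.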